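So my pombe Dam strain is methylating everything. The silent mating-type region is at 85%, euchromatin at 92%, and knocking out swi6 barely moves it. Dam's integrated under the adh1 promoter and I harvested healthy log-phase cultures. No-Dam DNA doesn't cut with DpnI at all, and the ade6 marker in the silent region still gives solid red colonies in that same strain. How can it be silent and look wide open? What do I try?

You've most likely saturated the assay with too much Dam. The adh1 promoter is very strong, and methylation accumulates until replication dilutes it. Heterochromatin still breathes and gets replicated, so abundant Dam eventually reaches nearly every GATC while transcription stays off. Your red colonies say silencing is intact, and with euchromatin at 92% there's no room for swi6Δ to show an increase.

I'd move Dam to nmt81, integrated in single copy, and start with it repressed in 15 µM thiamine, as the leak may be enough. Compare a few integrants with and without thiamine, aiming for roughly 20 to 50% methylation in euchromatin. Choose the condition on that number alone, then compare the silent region in wild type, swi6Δ and ideally clr4Δ, which removes H3K9 methylation altogether. Bear in mind that YES contains thiamine, so use EMM to control the level.

If that's still too high, or you want rates, use an estradiol-inducible promoter or add an auxin degron, and sample from about 15 minutes to four hours after letting Dam accumulate. Removing thiamine is poor for pulses because induction takes around 16 hours. Compare -ln(fraction unmethylated) between loci, using points well below the plateau.

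A less likely contributor is Dam continuing to work during DNA preparation, particularly through a long spheroplasting step. You can test that now by splitting a culture and breaking half with beads directly in phenol and SDS buffer. Mixing in no-Dam cells carrying a unique sequence will also reveal methylation after lysis, since that sequence should remain uncut.

For the readout, use qPCR across single GATCs at several positions per region, normalised to an amplicon without one. Run DpnII alongside, since it cuts only fully unmethylated sites and measures the protected fraction more sensitively. Expect a difference of perhaps a few fold. If none appears even at low methylation, try MNase or restriction digestion of nuclei, as Dam may simply be too small to be excluded much.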